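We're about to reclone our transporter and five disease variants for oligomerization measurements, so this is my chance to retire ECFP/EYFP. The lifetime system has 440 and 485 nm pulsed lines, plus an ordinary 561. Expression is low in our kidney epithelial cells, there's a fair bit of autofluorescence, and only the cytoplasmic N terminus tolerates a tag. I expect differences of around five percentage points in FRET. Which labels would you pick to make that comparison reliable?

I'd use mNeonGreen as the donor, excited at 485 nm, with mScarlet-I as the acceptor. Both are bright and monomeric, the donor decay is close to single exponential, and 485 usually excites less autofluorescence than 440. Collect at about 505 to 545 nm. Your 561 needn't be pulsed, since it only has to measure acceptor expression.

Put each tag on the N terminus with the same flexible linker of 10 to 15 residues, and make the tags easy to swap. Check wild-type transport and localization before cloning the variants.

Five percentage points is about 0.15 ns on a roughly 3 ns donor, which is measurable if you pool membrane pixels to get tens of thousands of photons per cell. Start with 20 to 30 cells in each of three or four transfections, in phenol red-free, low-riboflavin medium. Include untransfected cells, donor-only versions of every variant, and an unrelated membrane protein as a crowding control. Calculate each variant's FRET against its own donor-only lifetime from the same session, since even a mutation far from the tag may shift that baseline by as much as your expected effect. Compare at matched acceptor levels in the same compartment, because a dim or ER-retained variant can mimic altered oligomerization.

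If incomplete acceptor maturation limits your FRET, try HaloTag with JF549 or JF552 as the acceptor, at the cost of labeling and washing. mEGFP is a well-characterized but dimmer donor if the mNeonGreen fusion misbehaves. I'd choose mTurquoise2 with mNeonGreen only if background at 440 proves low.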